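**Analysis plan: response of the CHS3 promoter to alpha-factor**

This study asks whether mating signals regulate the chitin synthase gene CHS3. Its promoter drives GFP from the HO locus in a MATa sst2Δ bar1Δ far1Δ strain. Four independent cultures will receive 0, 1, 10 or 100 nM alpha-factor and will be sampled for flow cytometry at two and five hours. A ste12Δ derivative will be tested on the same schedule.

**Controls.** Regulation will be judged against PGK1 and TDH3 promoters driving GFP at HO in the same background. These strains and a reporter-free parent will accompany every dose and time. They are essential because pheromone can brighten sensitized cells three- to fourfold irrespective of promoter, even without Far1. Like true induction, this boost depends on dose and Ste12.

**Primary outcome.** Gates will include shmoos. We will subtract treatment-matched autofluorescence to obtain F, divide by linear side scatter to obtain N, and calculate N(treated)/N(untreated). We will accept this normalization only if both constitutive controls come out near one.

**Cross-check.** The raw ratio, R = F(treated)/F(untreated), will be divided by B, the controls' raw ratio under the same condition. Replicate uncertainty in both terms will be propagated.

**Interpretation.** Corrected values near one will be reported as no detectable specific regulation, even if the cells are visibly brighter. Values clearly above or below one will prompt CHS3 mRNA measurements to confirm induction or repression. Raw and corrected values will appear side by side.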